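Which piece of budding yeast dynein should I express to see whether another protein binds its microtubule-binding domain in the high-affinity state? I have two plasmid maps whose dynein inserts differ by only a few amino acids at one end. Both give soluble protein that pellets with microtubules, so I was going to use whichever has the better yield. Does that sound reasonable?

Check the boundaries first, because four residues can switch the stalk's register. Fused to seryl-tRNA synthetase (SRS), Dyn1 3015–3309 behaves as weak 89:82 and can obscure partner binding. The 3019–3309 version is 85:82, but full strong binding requires a K3077C/A3250C disulfide, kept in non-reducing buffer.

Unless your partner needs the stalk, graft 3097–3220 straight onto SRS's coiled coil without linkers. Expect a microtubule Kd around 1 µM, roughly ninefold tighter than the weak fusion. That ratio is imprecise, so titrate both yourself before adding your partner.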